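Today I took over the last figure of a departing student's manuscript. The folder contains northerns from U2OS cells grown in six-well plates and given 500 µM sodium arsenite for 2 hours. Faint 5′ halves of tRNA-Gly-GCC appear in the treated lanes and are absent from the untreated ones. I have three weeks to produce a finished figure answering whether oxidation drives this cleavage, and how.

The routine move would be to repeat the arsenite blot and label it oxidative stress, but arsenite cleavage carries on in the presence of the antioxidant N-acetylcysteine (NAC). That doesn't eliminate all redox explanations, but it leaves the label unsupported. I should build the figure on menadione, whose effect NAC does abolish.

The faintness also makes sense. Arsenite dislodges angiogenin and related RNases from their inhibitor RNH1, yet leaves the RTCB ligase active, probably resealing nicks. Peroxide inhibits RTCB but leaves the RNases bound, so it yields hardly any halves. Menadione acts on both and should give much darker bands.

Since other laboratories have had mixed outcomes, and these conditions come from single doses in one line, the first panel doubles as my check that this holds here.

1. For panel A, I'll collect RNA after 2 hours of vehicle, 100 µM menadione, 5 mM NAC, or menadione with NAC, and probe for 5′ tRNA-Gly-GCC and initiator tRNA-Met halves. NAC should erase the induction. There is no extra yield to be had from mixing in arsenite.
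2. Panel B repeats the rescue with a non-thiol antioxidant, because NAC might simply be consuming menadione.
3. Panel C shows precursor tRNA-Tyr fragments as the sign of failed exon joining by RTCB. I'll include a 15-minute sample, since they can arise that early.
4. For panel D, cells will express C-terminally His-tagged angiogenin for 48 hours before stress. I'll immunoprecipitate the tag from cytoplasmic lysate and blot for it and RNH1. Release will show as reduced RNH1 relative to the angiogenin recovered.
5. Panel E compares 500 µM arsenite, 1 mM peroxide and both for 2 hours. If the two events cooperate, the pair should outdo each single treatment.

Should menadione give precursor fragments but no halves, I'll suspect failed RNase release. Weak halves with no precursor fragments would implicate surviving RTCB activity. The legend will say "RNases" unless I have time to test angiogenin by knockdown.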